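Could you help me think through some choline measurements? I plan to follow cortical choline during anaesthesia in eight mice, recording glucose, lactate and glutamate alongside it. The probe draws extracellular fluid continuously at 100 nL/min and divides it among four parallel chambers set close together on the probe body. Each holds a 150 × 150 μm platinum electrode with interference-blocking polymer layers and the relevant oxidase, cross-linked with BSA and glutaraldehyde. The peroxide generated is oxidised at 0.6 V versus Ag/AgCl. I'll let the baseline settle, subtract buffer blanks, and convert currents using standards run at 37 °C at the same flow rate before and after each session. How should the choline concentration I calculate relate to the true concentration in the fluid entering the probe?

Your choline electrode sits near glucose and lactate electrodes whose substrates are roughly a hundred to a thousand times more concentrated, so even a little stray peroxide could look like choline. What matters is whether it has a route across. With parallel chambers, each electrode receives its own share of fresh fluid, and peroxide escaping an enzyme layer is carried towards the outlet. To reach the choline electrode, it would have to diffuse upstream to the branch point or back from the outlet.

Each chamber receives about 25 nL/min. For an illustrative cross-section of 150 × 50 μm, that gives a speed of roughly 55 μm/s, against which peroxide falls about tenfold every 80 μm. A few hundred micrometres of channel therefore removes even a large excess, and narrower connections do so more sharply. Close spacing across a solid wall adds no route.

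Your calculated choline should closely match the concentration entering the probe, with a short transit and response delay. Standards at the same temperature and flow account for mass transport and enzyme activity, and the two calibrations let you correct for drift.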